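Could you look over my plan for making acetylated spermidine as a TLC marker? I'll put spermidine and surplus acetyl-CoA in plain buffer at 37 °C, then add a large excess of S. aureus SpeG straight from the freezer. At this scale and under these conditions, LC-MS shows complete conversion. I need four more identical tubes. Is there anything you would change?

A rate hastily calculated from these tubes would misrepresent SpeG's efficiency. In kinetic assays, combining polyamine pre-incubation, detergent, lower temperature, less enzyme and more acetyl-CoA increases apparent efficiency over a thousandfold and lessens cooperativity. Which change matters is unknown, so for kinetics you would use them all, with a polyamine-free enzyme control.

You only need product, however, and conversion is already complete. Faster enzyme cannot improve on that. Set up your four tubes as planned, add the enzyme last, and confirm conversion in your usual way.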